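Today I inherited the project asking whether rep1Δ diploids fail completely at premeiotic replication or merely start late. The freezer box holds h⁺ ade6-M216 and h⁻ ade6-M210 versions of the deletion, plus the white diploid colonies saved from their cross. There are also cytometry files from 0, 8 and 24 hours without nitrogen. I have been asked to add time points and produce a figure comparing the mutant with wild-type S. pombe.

My answer will hinge on who is in each peak, and with these strains I can't know. Being Ade⁺ says nothing about whether a given cell expresses both mating types. One that doesn't should linger at 2C regardless of rep1, while mating could create a late high-DNA population that I would mistake for delayed replication. Extra time points won't resolve that.

So I need new parents. I'll put rep1Δ::kanMX into prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 backgrounds to prevent switching, with natMX beside P and hphMX beside M. After a day on malt extract, I'll select for both resistances together and use young colonies. Wild type, mei3Δ and mei4Δ get the same treatment, the last two showing me arrest at 2C and replication without spores.

I'll seed at OD600 0.025, harvest at 0.3–0.5, wash three times without nitrogen, and starve at 0.5. Switching is only the probable culprit, so I want map3 and mam1 reporters to show that individual cells express both programs. I'll remove clumps from the analysis and look at any 4C cells before calling them meiotic.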